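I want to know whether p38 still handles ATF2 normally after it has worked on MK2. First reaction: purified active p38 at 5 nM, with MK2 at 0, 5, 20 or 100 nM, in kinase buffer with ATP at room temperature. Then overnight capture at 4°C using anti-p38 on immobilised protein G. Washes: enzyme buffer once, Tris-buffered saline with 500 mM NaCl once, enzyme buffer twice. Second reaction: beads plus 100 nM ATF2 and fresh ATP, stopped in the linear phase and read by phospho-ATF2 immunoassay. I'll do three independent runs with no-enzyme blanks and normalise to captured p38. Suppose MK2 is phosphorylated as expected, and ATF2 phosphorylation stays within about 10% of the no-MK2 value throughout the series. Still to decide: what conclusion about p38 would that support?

Let's follow what travels with the beads. MK2 docks tightly on p38, in the groove ATF2 also uses, so some could survive capture and compete in the second reaction. But nanomolar binding generally allows exchange during washing, and 500 mM NaCl weakens this strongly electrostatic contact. Any specifically retained MK2 is also limited to about one per p38, and would dissociate into fresh buffer at a low concentration. Above all, carryover should give inhibition that grows with MK2 dose, and we have a flat series. To hide a real change, it would have to cancel an activation almost exactly at every dose, which is implausible.

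Now we take the antibody and protein G. They could hinder p38 or favour one form of it, but the no-MK2 sample meets the same surfaces, and we normalise to captured enzyme. Selective capture would matter if a sizeable altered population were left behind, which would show up as falling recovery with increasing MK2. Similar recovery would dispose of that. Our linear-phase readout, assuming it sits well above the blanks, also leaves room to see a change in either direction.

Then we have the cold night, the salt and the buffer changes. These could erase a short-lived conformational state, as well as stripping off bound partners. That is a real boundary on the claim, because we are testing only what persists through isolation. A stable covalent change or irreversible inactivation should survive, and at 100 nM MK2 we have offered each p38 about twenty substrate molecules, so the enzyme has had ample opportunity to change.

We can therefore conclude that phosphorylating MK2 leaves no lasting change, beyond roughly 10%, in the ability of recovered p38 to phosphorylate 100 nM ATF2 under these conditions. It behaves as a normal, reusable catalyst. That remains compatible with MK2 affecting ATF2 phosphorylation while both substrates are present.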